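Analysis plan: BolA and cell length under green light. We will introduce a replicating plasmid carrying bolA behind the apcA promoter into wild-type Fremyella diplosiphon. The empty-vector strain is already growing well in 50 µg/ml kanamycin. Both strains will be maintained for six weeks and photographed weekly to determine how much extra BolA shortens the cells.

We will maintain the overexpressor at 3.5 µg/ml kanamycin, its probable ceiling, with a backup near 2 µg/ml. The empty-vector dose is over ten times too high, probably because stronger selection favors more plasmid copies and lethal BolA levels. Even 10 µg/ml could lose every culture. Initial growth can overstate the sustainable dose about fourfold, so we will pellet a sample at each of several subcultures and reject doses giving blue or pink supernatant, which indicates lysis. Measurements will begin once a dose passes, with the control grown at that same concentration.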